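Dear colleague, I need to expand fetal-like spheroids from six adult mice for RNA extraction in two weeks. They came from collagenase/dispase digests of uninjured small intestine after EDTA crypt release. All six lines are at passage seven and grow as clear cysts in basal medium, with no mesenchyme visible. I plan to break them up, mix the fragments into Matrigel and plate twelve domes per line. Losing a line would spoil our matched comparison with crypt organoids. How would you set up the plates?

Your lines are at passage seven, which means they are well beyond the stage where seeding format is a concern. Go ahead with the domes.

Mixing cells into gel causes trouble at the first plating of a fresh adult wall digest, when most mice can fail to give spheroids. At that stage, cells need an hour in liquid medium on set Matrigel before more gel goes on top. Established spheroids have no such requirement, so repeating it would only cost you gel and time.

Collect the cysts while they are expanded but still clear. Break them up, pellet the fragments, resuspend them in cold Matrigel and let the domes set at 37°C. Keep using basal medium, feed every other day, and replate every four to six days until you have twelve domes per line. Harvest all six at the same interval after splitting.

When you read the RNA data, remember that these spheroids express some mesenchymal genes themselves, so judge purity by microscopy and epithelial markers. Differences from crypt organoids may also reflect lineage and medium.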